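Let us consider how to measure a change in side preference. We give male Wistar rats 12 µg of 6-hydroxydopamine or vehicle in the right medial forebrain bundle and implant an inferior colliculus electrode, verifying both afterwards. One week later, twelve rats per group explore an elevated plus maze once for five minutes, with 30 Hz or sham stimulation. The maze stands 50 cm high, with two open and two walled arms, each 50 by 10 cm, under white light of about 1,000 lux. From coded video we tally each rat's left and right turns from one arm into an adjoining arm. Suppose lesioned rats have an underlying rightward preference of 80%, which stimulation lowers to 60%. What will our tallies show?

Suppose the tallies show no stimulation effect despite verified lesions and electrodes. Those checks cannot reveal whether the rats made enough choices. In a plus maze, both neighbours of a walled arm are open, so every scorable turn requires entering or leaving an open arm. Crossing between walled arms scores nothing.

Avoidance would matter little if each rat still made a dozen or more turns. However, 1,000 lux is strongly aversive to albino rats, and the lesion reduces movement. A rough expectation is zero to two open-arm visits, giving zero to four turns. Even 30 turns per group would leave a standard error of about 12 percentage points on a 20-point difference.

Those few turns may also be biased. A rat turning right onto an open arm must turn left to regain its original refuge, which pulls the tally towards 50%. Collicular stimulation could additionally alter fear, changing which rats contribute.

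The tallies will most likely be sparse, with many rats providing no usable percentage, and will not reliably show the fall from 80% to 60%. Side preference should instead be measured under dim light in a fully enclosed maze, or by spontaneous turning in an arena, after a pilot confirms adequate counts.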